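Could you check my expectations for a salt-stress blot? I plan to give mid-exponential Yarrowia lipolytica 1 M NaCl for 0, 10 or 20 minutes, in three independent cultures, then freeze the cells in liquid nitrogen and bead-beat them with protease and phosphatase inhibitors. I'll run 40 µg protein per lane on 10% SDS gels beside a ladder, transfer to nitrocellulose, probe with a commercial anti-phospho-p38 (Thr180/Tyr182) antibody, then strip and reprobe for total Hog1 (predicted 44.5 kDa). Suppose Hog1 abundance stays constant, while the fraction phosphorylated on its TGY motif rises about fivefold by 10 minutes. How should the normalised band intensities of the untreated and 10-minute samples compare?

I start with what the antibody sees, which is a short peptide containing doubly phosphorylated Thr-Gly-Tyr. That activation loop is well conserved between mammalian p38 and fungal Hog1, so I expect it to recognise the Yarrowia protein. The phospho signal should follow the amount of activated Hog1, and dividing by total Hog1 should give a number proportional to the fraction phosphorylated.

Could another yeast protein supply that band? The Fus3/Kss1-type MAP kinases are close enough in size to consider, but they and the cell-wall kinase Slt2 carry TEY rather than TGY and are normally detected with phospho-ERK antibodies. A constant, comigrating background as strong as basal phospho-Hog1 would turn a fivefold rise into threefold, since (5 + 1)/(1 + 1) = 3. That would take substantial binding to the wrong motif at almost exactly the same position, which I think unlikely. If Hog1 were absent, I would expect an essentially empty region there, with no salt-induced band. Overlaying the reprobe will check the position, and although a deletion strain would prove identity, I don't need one to make this prediction.

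I also wonder about the untreated sample, because it is the denominator. Prolonged centrifugation or washing can activate Hog1, and doubling the basal signal would roughly halve the apparent induction. Quick, identical harvesting followed by your freezing and inhibitors should keep that effect small. The basal band will be the faintest, so I would choose an exposure that lifts it above background without saturating the induced band.

So I expect the 10-minute phospho-Hog1 to total Hog1 ratio to be about five times the untreated ratio. You should see a weak band near 45 kDa, or running slightly above that, become much stronger with salt, while total Hog1 stays about level. With untreated set to 1, the 10-minute value should be roughly 5, within ordinary blotting precision.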